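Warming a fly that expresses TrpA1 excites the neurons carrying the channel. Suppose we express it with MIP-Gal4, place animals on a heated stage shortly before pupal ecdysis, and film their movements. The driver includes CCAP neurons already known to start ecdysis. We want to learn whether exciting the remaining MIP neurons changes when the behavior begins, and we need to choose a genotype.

Begin with one cell. The driver's promoter sets its Gal4 level, while a separate transgene sets its Gal80 level. Whatever Gal4 remains unblocked makes TrpA1. Exclusion therefore depends on the balance of two proteins, which no gene name guarantees.

The film then combines the effects of all responding cells. Residual channel in neurons that start ecdysis, those of abdominal neuromeres 1–4, could shift onset and be mistaken for an effect of the targets.

Finally, any promoter active in those neurons can supply Gal80, so all their markers are candidates. The obvious CCAP-Gal80 leaves MIP-Gal4 partly active there, whereas Burs-Gal80 and Pburs-Gal80, made from co-expressed genes, suppress it.

It follows that we should combine MIP-Gal4 and UAS-TrpA1 with either bursicon line, expecting the bursicon-negative CCAP/MIP cells of neuromeres 8–9 to remain heat-responsive. Since the ranking rests on qualitative larval staining, substitute UAS-mCD8-GFP and confirm at the filming stage that spared cells show CCAP without GFP and targets retain GFP. Then compare onset with each Gal80, without Gal80 and in parental controls, all warmed identically.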